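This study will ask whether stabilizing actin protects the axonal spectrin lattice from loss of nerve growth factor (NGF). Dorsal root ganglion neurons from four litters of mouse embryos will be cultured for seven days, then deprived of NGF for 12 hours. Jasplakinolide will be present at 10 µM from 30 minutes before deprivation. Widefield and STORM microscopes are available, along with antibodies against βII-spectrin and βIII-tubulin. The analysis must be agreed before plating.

**Outcomes.** Spectrin coverage and periodicity will be separate primary outcomes. In these cultures, 12 hours of deprivation lowers periodicity without reducing coverage. This dose of jasplakinolide preserves periodicity but leaves occasional tubulin-positive stretches without spectrin staining, for unknown reasons. Scoring only stained regions would therefore overstate protection.

**Groups.** Each litter will supply drug and matched vehicle cultures, with and without NGF.

**Sampling.** Unbundled distal axons under 700 nm in diameter will be chosen with only the tubulin channel displayed, so that axons with gaps remain eligible.

**Coverage.** Both widefield channels will be binarized. The tubulin mask will be thinned to centerlines and registered to the spectrin image. Coverage will equal spectrin-positive centerline length divided by total length. Tubulin must be continuous and in focus across each gap.

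**Periodicity.** STORM localizations will be binned at 10 nm, and autocorrelations of 1,900 nm segments averaged per axon. The score will be the peak near 190 nm minus the trough near 95 nm. Empty segments will be reported but excluded from this score, since including them confuses absence with disorder.

**Interpretation.** If periodicity is normal and coverage is reduced, we will conclude that order is preserved where spectrin remains detectable.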